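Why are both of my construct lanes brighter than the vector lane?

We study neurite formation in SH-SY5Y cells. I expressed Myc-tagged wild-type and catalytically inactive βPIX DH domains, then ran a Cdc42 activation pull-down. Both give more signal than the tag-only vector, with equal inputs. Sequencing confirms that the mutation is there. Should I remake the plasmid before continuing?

This pattern can arise because cells keep a reserve of Dbl-family GEFs bound to active myosin II, which inhibits them through the DH domain. Flood the cell with that domain and it can take their place on myosin, leaving intact GEFs free to load Cdc42. The fragment needs no catalytic activity for this, so a fresh plasmid would probably behave the same way.

Keep the vector as your baseline, and express each pull-down/input ratio relative to it, checking that Myc levels match. Next, precipitate native βPIX with an antibody that cannot recognize the fragment, and probe for myosin IIB. Both constructs should reduce myosin per unit of βPIX if this explanation is right. See also whether blebbistatin, at 50 µM for 30–60 minutes, mimics them.

Because active Cdc42 can itself loosen the complex, test whether binding still falls with dominant negative PAK1. Experience elsewhere is mixed, so confirm the mechanism in your line before claiming it. Meanwhile, avoid describing the mutant as inert.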